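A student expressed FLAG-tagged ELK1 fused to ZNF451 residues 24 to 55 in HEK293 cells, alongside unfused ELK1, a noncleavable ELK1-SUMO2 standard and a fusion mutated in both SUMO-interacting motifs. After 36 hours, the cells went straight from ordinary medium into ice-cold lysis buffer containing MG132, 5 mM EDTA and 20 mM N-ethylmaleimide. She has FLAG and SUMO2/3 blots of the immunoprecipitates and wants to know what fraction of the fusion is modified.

A blot of a properly quenched lysate records the conjugates present when the cells broke open. Proteasome inhibition in living cells can lower modification driven by this module, probably by trapping free SUMO2/3 on other proteins, so MG132 normally stays out of the medium. Findings differ between labs, and treated and untreated wells should be compared before adding it there.

Here, MG132 arrived only at lysis, when N-ethylmaleimide and EDTA stopped conjugation. It could not have drained the supply, so the ordinary calculation follows.

1. For N recovered molecules, the FLAG signal is aN, where a is a detection constant.
2. If a fraction f carries one SUMO, the SUMO2/3 signal is bfN, with its own constant b.
3. Dividing the SUMO2/3 signal by the FLAG signal cancels recovery, giving R = bf/a.
4. The standard has f = 1, so its ratio on the same blots is b/a.
5. Therefore, f ≈ R(fusion)/R(standard).

She should report that estimate, noting that multiple SUMOs per molecule inflate it. Her double mutant is the right baseline, since single mutants can stay active in cells.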